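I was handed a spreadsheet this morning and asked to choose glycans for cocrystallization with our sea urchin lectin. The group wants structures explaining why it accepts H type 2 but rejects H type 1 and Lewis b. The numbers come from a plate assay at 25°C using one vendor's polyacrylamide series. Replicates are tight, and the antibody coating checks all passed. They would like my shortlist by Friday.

Before I try to explain a rejection, I need to know that it is real. Each rejected sugar has been offered in just one form. An awkward spacer or density could give those same tidy blanks, and the antibodies only tell me that sugar was on the plate. I could spend months looking for a steric clash that does not exist.

So I'll order all three on human serum albumin as well as polyacrylamide, plus both unconjugated carriers. I'll note spacers, loading and core sugars, choosing versions with the precursor chain where I can. Then I'll coat them together at 10 µg/ml, verify coating and titrate at 25°C and 4°C, subtracting each carrier's own background. Typed secretor and nonsecretor saliva will show whether natural material fits the pattern.

Any new positive gets a competition test, starting near 400 µg/ml soluble conjugate, against a non-binding conjugate control. If it holds up on either carrier, it joins my shortlist. I'll treat a sugar as undetectably bound only if all four conditions fail with good controls and saliva raises no conflict.

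The evidence for such misses is slim, so the original pattern may stand. Friday's shortlist will be provisional until these plates tell me.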